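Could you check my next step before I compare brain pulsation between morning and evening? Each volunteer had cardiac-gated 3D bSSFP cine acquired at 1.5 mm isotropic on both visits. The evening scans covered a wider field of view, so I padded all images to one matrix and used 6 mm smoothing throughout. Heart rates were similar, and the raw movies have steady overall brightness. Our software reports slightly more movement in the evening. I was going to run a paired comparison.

Go ahead with the paired comparison. Phase-based optical flow can overstate displacement when voxels exceed about 1.8 mm, possibly because brightness changes in mixed tissue and fluid voxels pass for motion. Both your visits used 1.5 mm, so coarse sampling cannot explain the difference. Your image padding preserved that spacing and gave both visits the same filters. Use the same anatomical regions, mask motion above 1.5 voxels as usual, and subtract each person's morning value from their evening value. Report the mean change in apparent displacement with its confidence interval.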